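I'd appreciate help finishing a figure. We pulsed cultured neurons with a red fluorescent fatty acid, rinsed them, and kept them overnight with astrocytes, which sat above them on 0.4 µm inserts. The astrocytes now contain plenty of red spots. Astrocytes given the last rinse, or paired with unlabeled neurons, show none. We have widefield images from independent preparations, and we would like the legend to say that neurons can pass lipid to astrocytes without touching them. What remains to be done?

Take confocal stacks to confirm that the red spots are inside the astrocytes, because widefield images cannot reliably separate uptake from material stuck to the surface. Include a cell outline marker and inspect the side views.

Next, check that the membranes are intact and that the two cultures stayed physically separate. Quantify astrocyte fluorescence at fixed settings, subtract the value obtained with unlabeled neurons, and plot each preparation beside its rinse control.

The pore size would concern me if your astrocytes had been blank. A 0.4 µm barrier can exclude large vesicles and lipid droplets, and you would then need unfiltered conditioned medium before arguing that contact was necessary. Your label has already crossed, however, and the clean rinse argues against carryover. Anything the membrane held back would only mean that you underestimated transfer.

Once the stacks confirm uptake, use the legend you proposed, based on the insert experiment alone. You may add that at least some carriers pass through 0.4 µm pores, while leaving their identity open.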